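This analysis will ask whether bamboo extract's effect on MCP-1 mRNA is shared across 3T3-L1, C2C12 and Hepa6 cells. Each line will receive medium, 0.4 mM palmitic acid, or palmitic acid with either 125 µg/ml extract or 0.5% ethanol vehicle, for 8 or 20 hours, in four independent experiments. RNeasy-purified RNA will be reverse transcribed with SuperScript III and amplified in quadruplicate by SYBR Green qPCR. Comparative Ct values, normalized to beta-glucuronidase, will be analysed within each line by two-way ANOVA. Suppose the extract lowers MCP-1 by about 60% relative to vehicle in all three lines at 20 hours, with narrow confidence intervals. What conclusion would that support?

A cell in these wells takes up palmitate within minutes and develops inflammatory and metabolic stress over the following hours. At 20 hours it is still exposed, and lysis promptly halts its response. Its counterpart in the vehicle well experiences the same fatty acid, ethanol and handling, so those cannot readily explain the difference.

That cell might also adjust its lysosomal genes, including beta-glucuronidase. However, to manufacture a 60% fall in MCP-1, the extract would have to raise the reference transcript about 2.5-fold over vehicle, or 1.3 cycles, and do so similarly in fat-lineage, muscle and liver-derived cells. Modest drift could alter the exact percentage, but such a large, uniform induction is unlikely. The raw reference Ct values at comparable RNA input would reveal it.

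The result would support a shared effect: at 125 µg/ml and 20 hours, bamboo extract lowers MCP-1 mRNA to about 40% of the vehicle level in all three palmitate-treated mouse lines. The narrow intervals support a similar effect size in each. Whether the lines share a mechanism, or secrete less MCP-1 protein, would be a separate question.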